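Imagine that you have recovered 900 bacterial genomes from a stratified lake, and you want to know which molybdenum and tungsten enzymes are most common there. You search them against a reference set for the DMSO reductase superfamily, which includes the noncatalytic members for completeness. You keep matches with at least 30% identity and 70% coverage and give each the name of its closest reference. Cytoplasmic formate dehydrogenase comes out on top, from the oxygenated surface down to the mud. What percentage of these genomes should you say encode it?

You cannot say yet. What you have is a count of formate dehydrogenase-like or Nqo3-like homologs, an upper bound on the carriers you detected.

Nqo3, also called NuoG, belongs to complex I, which is common in aerobes. It kept the enzyme's fold and N-terminal iron-sulfur domains but lost the cofactor. You may object that Nqo3 was among your references. Unfortunately, a score sums over hundreds of positions, and losing one metal ligand hardly moves it. A substantial share of your hits could still be NuoG. There is no established correction factor, so you have to measure that share yourself.

First, search the nucleotide sequences and translate the complete genes. Annotation programs often read the selenocysteine codon as a stop, so make sure that position survives translation and alignment.

Second, and this matters most, align every candidate with characterized enzymes and cofactor-less references. That includes your very best scores. Find the metal-ligand column from a solved structure, such as Escherichia coli formate dehydrogenase H, and don't be distracted by the cysteines that hold iron-sulfur clusters.

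Third, read that column. Keep sequences with cysteine or selenocysteine, reject well-aligned ones with neither, and call fragments or doubtful alignments unresolved.

Fourth, build a tree and look at the adjacent genes. Complex I neighbors point to NuoG, while formate dehydrogenase partners support the enzyme. If many genomes seem to have complex I without NuoG, suspect mislabeling and widen your references.

Fifth, divide the number of genomes with at least one retained sequence by 900. Give that figure with and without the unresolved candidates, state the fraction of hits rejected, and rank your families afresh.

Even then, the ligand does not prove substrate, activity or direction. Nor can you use this residue rule across the superfamily, because some members use serine or aspartate, and AioA and IdrA work without any protein ligand to the metal.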